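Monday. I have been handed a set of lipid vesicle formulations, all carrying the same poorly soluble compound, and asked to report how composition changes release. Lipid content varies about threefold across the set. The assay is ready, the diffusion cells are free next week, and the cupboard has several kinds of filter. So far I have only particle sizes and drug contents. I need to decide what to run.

Most people would start by finding a filter that lets dissolved compound through quickly and a formulation through slowly. I was about to do that. But if vesicles cling to the filter, I would get exactly that result and congratulate myself. Even two filters agreeing on the solution, or on my leanest sample, could disagree about the richest.

So I need the full grid, with every formulation and a matching solution on each material. I'll match pore sizes, presoak in receptor medium and run about six replicates for eight hours. The highest-lipid sample goes first.

I want three numbers per cell. Plotting sampling-corrected release per area against root time gives me the rate from the linear slope and the lag from the squared horizontal intercept. Sonicating the shredded filter in ethanol for 15 minutes lets me assay retention.

If between-filter rate ratios vary with composition beyond their uncertainty, a filter is interfering. One that is slower, later and more retentive is out. I want short lags and little retention everywhere. I'll also look for lipid in the receptor, since a fast filter might simply be leaking vesicles.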